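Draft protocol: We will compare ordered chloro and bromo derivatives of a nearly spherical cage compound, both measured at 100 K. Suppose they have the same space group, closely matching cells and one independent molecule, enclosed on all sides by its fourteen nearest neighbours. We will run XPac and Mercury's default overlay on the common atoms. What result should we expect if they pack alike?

Comments: Thermal expansion is the obvious concern, but the shared temperature removes it.

More relevant is that a small sample represents an extended structure, which misleads if the sample misses a direction in which things differ. Fifteen elongated molecules can occupy just one double layer, leaving its stacking untested, so such compounds need 20 to 30. XPac can also report 3-D similarity from alternate molecules only.

Here, though, fifteen molecules make a central cage and its complete surrounding shell, and symmetry gives every cage an equivalent shell. Altered stacking or differing alternate molecules would appear as unmatched neighbours. Like packing should give a 3-D construct and 15 of 15, and you can accept that result.

1. Run XPac at its default tolerances.
2. Run the 15-molecule overlay, allowing molecular differences.
3. If both pass, report isostructurality, with the number matched and the deviation.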